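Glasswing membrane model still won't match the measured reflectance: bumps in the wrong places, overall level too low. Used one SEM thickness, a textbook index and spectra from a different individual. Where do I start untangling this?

Start with thickness, because it sets the bump positions and one value from another individual is unlikely to match. Hold the index near 1.56, scan thickness widely, and fit only the peak and trough positions. As a check, thickness is approximately the product of two adjacent peak wavelengths divided by their difference and by twice the index. An index error of a few percent matters much less than likely variation between wings.

Treat the level separately. If the model sits below the measurement, check the reference first, since a diffuse white standard can greatly inflate readings from a specular membrane. Measure a glass slide, which should give about 4% per surface, and suspend the wing over a dark cavity to exclude backing reflections. A single chitin film peaks at about 17%, so anything higher suggests a measurement problem.

If the measurement is the lower one, suspect wing tilt or antireflective nanopillars missing from the model. Add those as a graded index layer, using heights from your SEM. They can shift the bumps too. If only the fringe contrast is wrong, average over a spread of thicknesses and your objective's angles.

The decisive test is to record a small, photographed spot, then fracture that same place and measure it edge-on, keeping membrane and pillars separate.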